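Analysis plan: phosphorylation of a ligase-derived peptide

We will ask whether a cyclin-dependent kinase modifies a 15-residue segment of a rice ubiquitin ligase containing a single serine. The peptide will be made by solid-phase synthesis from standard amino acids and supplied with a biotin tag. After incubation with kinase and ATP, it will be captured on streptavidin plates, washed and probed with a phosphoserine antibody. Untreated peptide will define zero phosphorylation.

The choice of reference depends on where the substrate comes from. Protein expressed in E. coli cannot be assumed free of phosphate: the ligase SINA2 is phosphorylated on Ser/Thr as isolated, and is much less active in vitro once that phosphate is removed. The same could conceivably hold for a recombinant rice ligase, for which we would compare signal and activity across as-purified, dephosphorylated and rephosphorylated samples.

Our substrate, however, is assembled chemically from unphosphorylated building blocks and never enters a cell. A phosphatase would have nothing to remove, and any signal from untreated peptide represents assay background.

We will subtract the mean of the untreated wells from the other wells on each plate. Reactions with kinase-dead enzyme and reactions without ATP will control for signal contributed by the enzyme preparation. Corrected values will be summarized across independent reactions with confidence intervals, and an increase that needs both active kinase and ATP will count as phosphorylation. Untreated peptide will serve as the unphosphorylated control, with no pretreatment.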